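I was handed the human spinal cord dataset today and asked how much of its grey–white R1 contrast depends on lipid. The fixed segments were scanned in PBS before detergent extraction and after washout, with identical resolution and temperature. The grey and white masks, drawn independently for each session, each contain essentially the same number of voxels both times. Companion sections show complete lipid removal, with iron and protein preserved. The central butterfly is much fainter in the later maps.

The matching voxel counts are what catch my eye. At identical resolution, they mean that both grey and white matter occupied the same volume at the two scans.

I look for this because hydrogel embedding followed by SDS can leave tissue up to about three times as bulky. The added water then dilutes the non-lipid material, and a faint butterfly would make lipids seem more important than they are. With enlarged segments, I would ask for equilibration in 47.5% thiodiethanol and another scan at the original size.

These segments have no expansion to reverse. Buffer and volume already match, and a new solvent would only bring its own proton signal and relaxation effects. I can use the existing pair of scans.

For each segment, I will subtract mean grey R1 from mean white R1 to obtain C, avoiding boundary voxels, and compute 1 − C(after)/C(before). The companion sections give me no reason to blame iron loss or incomplete extraction. I will report the result as the estimated lipid-dependent share in this fixed tissue, with its spread across segments.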